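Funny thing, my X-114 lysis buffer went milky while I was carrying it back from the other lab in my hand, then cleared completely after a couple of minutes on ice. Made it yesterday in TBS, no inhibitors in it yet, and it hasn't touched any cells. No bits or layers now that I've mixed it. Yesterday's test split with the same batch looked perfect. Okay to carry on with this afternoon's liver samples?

Yes, carry on. Triton X-114 has a cloud point of about 22 to 23°C, so the warmth of your hand is enough to turn it milky. Clearing again on ice is exactly what it should do, and yesterday's test split confirms that the batch works.

Keep it on ice, mix well before taking an aliquot, and add your protease inhibitors just before use. Chill the homogeniser and tubes, homogenise in short bursts, and do the clearing spin at 4°C. If the lysate warms and separates early, you can lose detergent-phase protein with the debris, so if it clouds from warming, chill and remix it before spinning.

With liver, you may see a floating fat layer after that cold spin. Take the supernatant from underneath it, and spin again if needed, since carried-over fat makes the later split messier.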